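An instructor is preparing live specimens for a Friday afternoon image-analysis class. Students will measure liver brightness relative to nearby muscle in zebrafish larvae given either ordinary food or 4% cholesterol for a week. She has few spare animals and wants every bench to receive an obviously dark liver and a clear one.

Question 1. When should feeding end?

Both groups should have their last meal around Wednesday noon and enter clean water that afternoon. About 48 hours of fasting brings out opacity in nearly all responders.

Question 2. Could she stop on Thursday or double the cholesterol instead?

Neither shortcut works well. Either could leave roughly a quarter or more of the intended examples looking normal.

Question 3. How can she be confident beforehand?

These estimates are rough, so she should rehearse with her own stock, viewing larvae daily through the fast and making sure the ordinary-food group stays clear.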